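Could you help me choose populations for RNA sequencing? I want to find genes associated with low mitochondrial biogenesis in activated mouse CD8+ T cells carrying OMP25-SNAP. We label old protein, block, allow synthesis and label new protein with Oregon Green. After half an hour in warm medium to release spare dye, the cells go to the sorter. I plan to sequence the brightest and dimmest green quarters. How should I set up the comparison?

Change the sort first. Some cells lose green signal through autophagy during that warm half hour, so your "low biogenesis" genes could reflect fast clearance. Wash cold, skip the rest and sort immediately from ice, checking that signal clearly exceeds tag-negative and freshly blocked controls. Define your quarters from this reading.

Before sequencing, return spare aliquots to 37°C with 20 nM bafilomycin A or vehicle, and read them at 30, 60 and 120 minutes. A dim population that emerges only with warming and shrinks with bafilomycin reflects clearance and should not be called low synthesis.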